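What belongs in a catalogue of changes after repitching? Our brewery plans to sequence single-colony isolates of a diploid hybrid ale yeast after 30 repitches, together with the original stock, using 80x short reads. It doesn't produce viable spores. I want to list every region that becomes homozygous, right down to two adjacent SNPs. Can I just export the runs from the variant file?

Split them by SNP count first. In one laboratory hybrid, runs under ten SNPs sometimes include calls that spores don't bear out, possibly from diploid genotyping mistakes, even with deep, well-mapped reads. Longer runs check out.

For your strain, ten is a first guess to calibrate. Sanger sequence about ten short runs and a few long ones in the isolates and original stock, looking for two alleles becoming one. Catalogue runs of ten or more SNPs plus verified short ones, state that cutoff, and file the rest as candidates, since some could be real.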